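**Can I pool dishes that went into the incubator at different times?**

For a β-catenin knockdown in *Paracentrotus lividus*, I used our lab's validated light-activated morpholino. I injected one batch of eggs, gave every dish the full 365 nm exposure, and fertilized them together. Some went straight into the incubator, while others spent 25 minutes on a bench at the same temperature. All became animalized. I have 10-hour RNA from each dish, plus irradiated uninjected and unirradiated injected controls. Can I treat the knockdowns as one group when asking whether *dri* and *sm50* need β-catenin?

**Best answer**

Yes, they are one treatment. A gap of 25 minutes would matter if it fell between fertilization and activation of the morpholino. Embryos of this species make enough β-catenin in about 20 minutes to turn on skeletogenic genes at roughly normal qPCR levels, and they still become animalized. Mixing such embryos with ones blocked from the outset would obscure a real dependence.

In your protocol, every dish received its light before it received sperm. The morpholino was already free when fertilization stimulated translation, and waiting on the bench gave no dish a head start. With the temperature equal, their developmental ages should match too.

Go ahead with your normal qPCR comparison. Normalize *dri* and *sm50* to stable reference genes and express the knockdown values relative to the irradiated uninjected siblings. Use the unirradiated injected group to check for effects of injection or leakage. Average the dishes as subsamples of one biological replicate, and repeat with other females. A strong, reproducible loss specific to the activated morpholino can be read as dependence on β-catenin.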